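Seeing little change in cells given CK-666, a hasty reader might decide that the drug's target, the actin-branching complex Arp2/3, hardly matters. But much branched actin persists in ordinary medium, possibly because serum inactivates the drug or stimulates the complex. Any supposed shutdown needs verifying at the very structure being measured.

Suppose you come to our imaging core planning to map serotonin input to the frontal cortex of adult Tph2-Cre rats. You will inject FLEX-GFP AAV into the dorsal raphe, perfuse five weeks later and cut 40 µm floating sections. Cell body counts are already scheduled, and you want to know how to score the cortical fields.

We would first point out that your label goes into many kinds of cell and is expected to stay inactive in most. A small failure rate across a large population can yield a noticeable signal. Where the cell biologist relies on a drug, you rely on an inverted gene, and your equivalent of persisting branches would be green axons from Cre-negative neurons. These would make serotonin input look denser or wider than it is.

In mice, Cre-dependent vectors, including FLEX, do leak. Roughly 1–10% of labeled ascending axons can be non-serotonergic even when somata look largely specific, a figure drawn mainly from lox-stop-lox designs. For your rats this is a suspicion to test.

Bring us sections from every field stained for GFP, serotonin and the serotonin transporter. Start the latter two antibodies at 1:5,000 and titrate until fine axons are clear. Include injected Cre-negative rats, which should reveal any substantial leak. We will take 63× confocal stacks, and you should map only fields where either marker continues along the GFP fibers through the stack.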